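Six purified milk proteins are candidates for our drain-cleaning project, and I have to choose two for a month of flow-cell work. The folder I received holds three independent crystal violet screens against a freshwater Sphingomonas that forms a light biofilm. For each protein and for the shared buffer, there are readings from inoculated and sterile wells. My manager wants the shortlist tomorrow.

My ranking depends on the blank. A protein can retain more dye in sterile medium than in a culture, so subtracting each candidate's sterile wells could send us off for a month with whichever merely stains plastic best. I'll use sterile medium plus buffer as everyone's blank and rank on treated culture minus buffer culture across the screens. Sterile protein minus sterile buffer goes in a separate interference column. Only clear reductions earn a place outright. Where interference is large enough to hide a reduction, I'll request counts of attached cells before rejecting the candidate.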